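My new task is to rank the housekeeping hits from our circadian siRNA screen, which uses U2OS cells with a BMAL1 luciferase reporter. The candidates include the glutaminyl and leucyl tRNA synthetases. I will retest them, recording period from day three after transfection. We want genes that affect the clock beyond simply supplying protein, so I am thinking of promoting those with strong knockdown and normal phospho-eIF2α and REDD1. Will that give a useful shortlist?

That filter would pass a knockdown with a severe translation defect. In this very cell line, three days without enough glutaminyl enzyme takes away about 70% of synthesis, and both blots look normal. Similar depletion of the leucyl enzyme leaves synthesis alone, so ranking by knockdown strength won't separate them either. If too little uncharged tRNA builds up to engage GCN2, and if REDD1 turnover resets over several days, that would account for the quiet blots. Other hits on my list might slip through too.

First, and above all, each candidate needs its own synthesis measurement when its period change appears. I'll give parallel plates a two-hour [³⁵S]methionine/cysteine pulse with full nutrients and serum. Each run gets non-targeting wells and blanks treated with 100 µM cycloheximide from 30 minutes before the pulse.

Second, I'll count the acid-precipitated material, correct for cell number, take off the blank, and report each hit as a fraction of non-targeting.

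Third, for hits that lower synthesis, I'll ask what an equivalent general slowdown does to period. A cycloheximide dose series spanning the whole knockdown should serve, with lactimidomycin as confirmation. Drug and medium need replacing daily, and since medium changes can reset the clock, every arm gets the same schedule. I can work downward from 10 µM, which suppresses protein accumulation by around 85% over three days, bearing in mind that accumulation is not quite synthesis rate.

Fourth, any signaling follow-up gets both phosphorylated and total protein. Glutaminyl enzyme depletion reduces S6 kinase phosphorylation without changing its abundance, while long cycloheximide exposure reduces abundance and increases the phosphorylated share. Low synthesis alone is thus no reason to discard a hit.

I'll put at the top the hits that preserve synthesis or whose clock effect the inhibitors fail to mimic, and move the mimicked ones down.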